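A treatment that kills the cells doing the reporting can look as though it has switched off one of their responses. I take that from my reading on yeast. They tolerate sorbitol, but add mating pheromone and many die, for unknown reasons. The dead stop making fluorescent reporters and can glow red, so the stress and mating responses falsely seem mutually exclusive. Tolerance in one setting doesn't guarantee it in another.

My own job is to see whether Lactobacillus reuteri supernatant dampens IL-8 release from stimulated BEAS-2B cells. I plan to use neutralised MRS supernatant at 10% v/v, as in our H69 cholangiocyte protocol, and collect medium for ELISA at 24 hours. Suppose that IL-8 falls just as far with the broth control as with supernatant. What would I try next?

I would be relying on an output that needs healthy cells, under an exposure chosen for different ones. IL-8 is my reporter, and injured bronchial cells could fall silent like the dead yeast. I might call that anti-inflammatory activity, or discard a strain whose real activity was buried under it.

The resemblance stops short of mechanism, since MRS needs no second stimulus to do harm. Around 3% can halve the BEAS-2B MTT signal in a day, a tenth of the amount for H69. No normalising will recover an answer at 10%.

So I would go down in dose. I'll run uninoculated, pH-matched broth in twofold steps from 4% to 0.0625%, at my real seeding density and exposure time, and include the stimulus in a second series in case it changes tolerance. I'll keep only doses leaving about 90% viability, even if all lie below 1%, and compare IL-8 between supernatant and broth there. Any H69 comparison will use those same low doses.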